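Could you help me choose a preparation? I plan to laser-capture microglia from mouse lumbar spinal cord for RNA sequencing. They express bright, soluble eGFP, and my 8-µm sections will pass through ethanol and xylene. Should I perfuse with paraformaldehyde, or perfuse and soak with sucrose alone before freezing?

Your first option adds a damaging step on the assumption that processing will erase the signal. Strong signals often outlast such treatment, because detection needs only a remnant. Bacteria in ethanol-preserved milk, for example, can keep enough DNA for sequencing through a digestion that removes host DNA, though nobody knows why.

Your bright eGFP may persist too, in which case fixation would cost RNA for nothing. In mouse brain, sucrose alone keeps bright cells identifiable through both solvents, with RNA integrity numbers above 8 achievable.

Cord needs its own pilot, so try the second way on one animal. Perfuse with PBS and then 20% sucrose, soak overnight in 30% sucrose, and freeze in isopentane at −40 °C. Adopt it if fully dried sections show clear cells and yield intact RNA.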